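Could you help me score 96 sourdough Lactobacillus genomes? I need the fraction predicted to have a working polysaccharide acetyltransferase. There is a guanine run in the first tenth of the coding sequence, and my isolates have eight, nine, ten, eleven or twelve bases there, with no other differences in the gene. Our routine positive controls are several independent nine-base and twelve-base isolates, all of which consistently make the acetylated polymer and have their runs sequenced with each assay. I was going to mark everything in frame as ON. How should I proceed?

A repeat inside a coding sequence determines both the reading frame and part of the protein. Changing it by three bases keeps the frame but adds or removes an amino acid, which can be enough to stop an enzyme working. An in-frame length therefore stays unresolved when activity has only been shown at a different length.

Your collection has two in-frame lengths, nine and twelve, and your positive controls demonstrate activity at both. You also know that the assayed cultures still carried those lengths. The extra glycine is evidently tolerated, so your intended scoring is right.

1. List each isolate with its run length, and apply your normal read quality checks. Single-base runs are easy to miscount, so repeat any ambiguous calls.

2. Mark nine and twelve as in frame and predicted ON. Since the gene has no other differences, each of these isolates encodes the same enzyme as one of your controls.

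3. Mark eight, ten and eleven as frameshifted and predicted OFF. A shift near the end of a gene can leave a functional protein, but yours falls in the first tenth and disrupts nearly all of it.

4. Add the nine-base and twelve-base counts and divide by 96. Report that as a single predicted fraction, since no isolate has an untested in-frame length. Add your usual confidence interval if you are generalising beyond this collection.

5. State in your methods that activity was demonstrated at both in-frame lengths, and identify the control isolates. Describe the remaining calls as predictions from sequence.

You need no additional assays to finish this table, so go ahead and score it.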